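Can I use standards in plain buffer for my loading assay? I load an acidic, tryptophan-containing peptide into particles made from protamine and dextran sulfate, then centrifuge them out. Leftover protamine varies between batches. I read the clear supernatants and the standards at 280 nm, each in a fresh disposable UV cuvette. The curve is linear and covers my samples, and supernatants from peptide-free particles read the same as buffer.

Yes, you can. Plain standards become a concern in reversed-phase HPLC, where an acidic peptide with little protamine around can remain in the system and come out with a later injection. That is when you would add equal protamine to standards and supernatants.

Your readings are taken in fresh cuvettes, so there is no shared injector or column to pass peptide along. Your particle blanks also show no background. Read the free concentration from your existing curve and report loading (%) as 100 × (1 − free concentration / applied concentration).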